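A biological marker earns the word "specific" in a limited survey, and cells outside that survey may share it.

In mouse marrow grown with the factor FLT3L, the standard markers for one kind of dendritic cell also select precursors. These swallow antigen avidly, making the dendritic cells seem hungrier than they are.

In cultured retina, a stain used for nerve fibres also colours some migrating support cells, so regrowth looks greater than it is. In both cases, additional, independent markers reveal which cells are which.

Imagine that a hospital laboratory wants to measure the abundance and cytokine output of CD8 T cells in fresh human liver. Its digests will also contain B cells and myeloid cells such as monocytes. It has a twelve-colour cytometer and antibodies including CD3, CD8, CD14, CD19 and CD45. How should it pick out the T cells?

The tempting shortcut again trusts one label in unfamiliar territory: discard everything bearing the monocyte marker CD14. Yet liver T cells can wear it too, apparently borrowed from myeloid cells. Like the precursors, they differ from their companions, in this case by making more cytokines. Discarding them would understate both abundance and output, by an amount that varies between donors.

The independent identifier here is the T cell marker CD3. Select single, live lymphocytes, exclude CD19, and keep everything positive for CD3 and CD8. Read CD14 afterwards, in a colour of its own. Since laboratories report differing frequencies, measure the CD14-bearing share in each fresh sample and report it alongside the total.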